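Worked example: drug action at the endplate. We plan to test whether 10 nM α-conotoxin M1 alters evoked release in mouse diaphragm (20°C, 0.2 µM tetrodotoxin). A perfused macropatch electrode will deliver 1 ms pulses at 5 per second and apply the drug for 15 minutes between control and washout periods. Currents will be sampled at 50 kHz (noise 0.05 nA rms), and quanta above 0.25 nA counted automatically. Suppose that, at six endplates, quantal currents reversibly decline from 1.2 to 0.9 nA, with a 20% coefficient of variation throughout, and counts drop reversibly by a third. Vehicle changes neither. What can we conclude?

The toxin reversibly reduces evoked release by about a third, and also reduces quantal amplitude by 25%, as expected from partial block of postsynaptic nicotinic receptors.

Smaller quanta could slip below the counting threshold and mimic reduced release, so we check the margin. In toxin, the mean is 0.9 nA and the standard deviation is 0.18 nA. The 0.25 nA threshold lies about 3.6 standard deviations below the mean, or 3.5 with recording noise added. For a roughly normal distribution, fewer than 0.1% of quanta would be missed. Losing a third would require the threshold to sit near 0.8 nA. The threshold is also five times the rms noise, so false events are negligible.

The lower count therefore reflects fewer quanta released per pulse. Recovery on washout and the unchanged vehicle controls exclude rundown, while tetrodotoxin and direct depolarisation of the terminal rule out altered nerve conduction. Under these conditions, 10 nM α-conotoxin M1 has a presynaptic effect on release alongside its postsynaptic action.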